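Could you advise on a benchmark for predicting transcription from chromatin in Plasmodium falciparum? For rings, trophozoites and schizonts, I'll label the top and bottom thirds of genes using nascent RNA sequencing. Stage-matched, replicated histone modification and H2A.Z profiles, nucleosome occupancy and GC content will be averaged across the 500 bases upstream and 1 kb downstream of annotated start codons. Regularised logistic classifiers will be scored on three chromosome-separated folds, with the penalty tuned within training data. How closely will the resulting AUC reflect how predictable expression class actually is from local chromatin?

On its face, the AUC should be a good estimate. The profiles match the stages, nascent RNA largely removes differences in transcript stability, and separating chromosomes while tuning within training data prevents leakage between neighbouring genes.

What could undo this is anchoring on start codons. P. falciparum transcription often begins several hundred bases or more upstream, so your window will miss some core promoters. That would substantially lower the AUC if the useful signal were confined to a narrow feature there. However, H2A.Z and active histone marks extend across broad intergenic stretches, heterochromatin covers whole genes, and your downstream window captures early gene-body chromatin. You will lose some detail about promoter nucleosome depletion, but much of its information should be shared with features you retain.

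The straightforward reading therefore holds. Expect a reasonably close, probably slightly conservative estimate of how well local chromatin, together with GC content, separates the top and bottom thirds at each stage. Report each stage's AUC with its spread across the three folds.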